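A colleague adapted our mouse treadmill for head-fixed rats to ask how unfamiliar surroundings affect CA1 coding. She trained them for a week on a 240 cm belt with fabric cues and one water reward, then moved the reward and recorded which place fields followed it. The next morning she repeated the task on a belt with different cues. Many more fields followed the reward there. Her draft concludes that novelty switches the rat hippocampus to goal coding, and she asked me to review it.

The conclusion needs another test, because her unfamiliar belt was also the rats' second environment. In mice, CA1 can become mostly goal-referenced in a second environment with the same task and stay that way after equal training. The evidence is thin, comes from one tactile-belt setup, and may not extend to rats. Labs disagree for unknown reasons, so she should check in her own animals as follows.

1. Train with a fixed reward, counterbalance which belt comes first, and count laps.
2. Measure the baseline before any exposure to the second belt. Going back later may not restore it.
3. Test the second belt on first exposure, and again once its lap count matches the first belt's. This retest matters most.
4. Retest controls kept on the first belt, to measure the effects of time and repeated reward moves. If possible, use separate cohorts so that every test is a rat's first move.

Each test consists of about 100 laps, a half-belt reward move, and 100 more laps. For cells with reliable fields in both blocks, compute d = min(|Δ|, L − |Δ|), where Δ is the peak shift and L is belt length. Set w where a fixed-reward session's shift histogram falls to chance. Cells are space-referenced if d ≤ w, goal-referenced if d ≥ L/2 − w, and otherwise intermediate. Random remapping puts 2w/L in each referenced class.

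She should report all three fractions per rat, and confirm them by correlating population vectors across blocks in both belt and reward-relative coordinates. She should also plot whether goal-referenced fields cluster after the reward or cover the belt.

If the goal fraction returns toward baseline after matched training, her novelty claim gains support. If it stays high while controls hold steady, history is the better explanation. In neither case should she pool the two belts as familiar.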